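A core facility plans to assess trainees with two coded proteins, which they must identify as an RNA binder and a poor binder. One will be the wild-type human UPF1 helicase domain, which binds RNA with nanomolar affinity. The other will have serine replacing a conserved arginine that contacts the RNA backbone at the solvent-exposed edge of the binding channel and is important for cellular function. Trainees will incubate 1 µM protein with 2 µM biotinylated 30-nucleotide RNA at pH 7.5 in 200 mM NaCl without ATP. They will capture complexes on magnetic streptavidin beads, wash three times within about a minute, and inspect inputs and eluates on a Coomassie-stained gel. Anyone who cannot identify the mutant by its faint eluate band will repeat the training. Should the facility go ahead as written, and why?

What does this assessment depend on? It needs a correctly handled mutant to give a visibly fainter band. I am told that the arginine contacts RNA and matters in cells, but not that replacing it impairs this pull-down.

Doesn't conservation and cellular importance imply poor binding? Not necessarily. UPF1 must couple ATP hydrolysis to movement along RNA, and a residue can be essential for that while adding little affinity. RNA is held by many contacts along the channel, and one at the solvent-exposed edge may contribute only modestly. Results differ between labs, however, on whether such mutants keep a near-wild-type band.

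Would a moderate loss show at these concentrations? Suppose, for illustration, that the dissociation constant rises from 10 nM to 100 nM. With 1 µM protein and 2 µM RNA, roughly 1 µM RNA or more stays free. Occupancy is then about 1/(1 + 0.01) = 99% for wild type and 1/(1 + 0.1) = 91% for the mutant. I could not reliably distinguish those by eye on a Coomassie gel.

Could the washes separate them? They might, because retention depends on dissociation rate. A complex with a ten-second half-life would retain 0.5^(60/10), or about 2%, after a minute, whereas one with a five-minute half-life would retain 0.5^(1/5), or about 87%. I don't know which the mutant resembles, and quick washing favours keeping it.

Do the salt or the missing ATP rescue the design? The 200 mM NaCl weakens electrostatic binding, but does not guarantee that one lost contact becomes decisive. UPF1 binds RNA tightly without ATP, so the wild type should work, but any defect specific to the ATPase cycle will be hidden.

What do I expect, then? I think two substantial, similar bands are more likely than one strong and one faint. I am only moderately sure of that, but very sure that the stated facts do not justify failing anyone, since a careful trainee could correctly see no difference.

The facility should not go ahead as written. It should first have an experienced operator run the coded pair several times under the exact protocol, and grade trainees only once this mutant, or a replacement, gives a consistently faint eluate from equal input.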